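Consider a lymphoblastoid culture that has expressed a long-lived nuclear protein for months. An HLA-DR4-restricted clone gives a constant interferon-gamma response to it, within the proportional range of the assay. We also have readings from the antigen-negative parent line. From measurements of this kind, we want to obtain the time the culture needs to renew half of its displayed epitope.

Suppose protein pool P supplies surface epitope E, so dE/dt = aP − kE. Induction starts both at zero, confounding renewal with days of accumulation. Resetting only E gives E/Esteady = 1 − exp(−kt), with half-time ln(2)/k.

Citrate/phosphate at pH 3.1 for 20 minutes on ice can achieve that reset, even for class II, in surviving cells. Neutralise, wash, reculture, and fix successive samples. Estimate E/Esteady as (stripped − background)/(unstripped − background), taking background from the parent line. Few epitopes have been validated, so verify viability and a near-zero start.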